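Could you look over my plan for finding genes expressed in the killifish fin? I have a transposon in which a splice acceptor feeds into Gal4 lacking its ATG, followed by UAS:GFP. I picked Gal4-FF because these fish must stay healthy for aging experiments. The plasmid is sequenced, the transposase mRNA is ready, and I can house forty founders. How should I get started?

Most people would inject the gentler activator and start filling tanks. Here, that could leave you without a single line. Your Gal4 is made only at the trapped gene's level, attached to another protein, and an attenuated version probably cannot light the reporter under those conditions.

Build a Gal4-VP16 version and make it your default. It is toxic when overexpressed, but zebrafish carrying these fusions have not shown obvious harm, even when bright.

Before raising anything, inject each plasmid with and without transposase mRNA. The zebrafish starting dose is about 25 pg of each component. Photograph all groups at one stage with fixed settings. Embryos lacking transposase should stay dark, while nearly all the others should contain green cells. If Gal4-FF looks dimmer, abandon it, since extra founders may not compensate. Raise the brightest 20–30% of the Gal4-VP16 embryos, then cross them to a red UAS tester to identify true gene traps.

This advice rests on one zebrafish backbone, so let your own injections decide, and monitor adult health in your killifish.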